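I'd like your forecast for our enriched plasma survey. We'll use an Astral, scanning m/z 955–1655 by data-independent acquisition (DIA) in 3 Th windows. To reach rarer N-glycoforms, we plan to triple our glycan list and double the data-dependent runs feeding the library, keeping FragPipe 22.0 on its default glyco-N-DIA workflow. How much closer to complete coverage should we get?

Both changes supply more candidates while leaving the rule for keeping them untouched. When that rule describes the well-known cases, the unusual ones you're seeking are the likeliest to fail. Molecular modellers meet this when they retain only receptor models reproducing a known ligand pose. They can throw out their best screening model, whose atypical pocket possibly accommodates other drugs better.

For your exporter, "known" means having a UniMod identifier. Other glycans are found by the search and then left out of the library, typically taking a little under half the identifications. You may gain glycopeptides bearing registered glycans, but the rest will stay missing, and you could wrongly decide that plasma lacks them.

Your expansion therefore can't complete the library. The deepest route is to search the DIA spectra directly in Byonic, with precursor mass and charge taken from MS1. Expect roughly double the default library's matches, though the evidence is narrow and the library finds some that Byonic misses. DIA-Umpire manages about a quarter of Byonic's yield, and running DIA as data-dependent in MSFragger almost none. Allow two precursors per scan, set 10 ppm precursor and 20 ppm fragment tolerances, and filter each run to 1% FDR.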